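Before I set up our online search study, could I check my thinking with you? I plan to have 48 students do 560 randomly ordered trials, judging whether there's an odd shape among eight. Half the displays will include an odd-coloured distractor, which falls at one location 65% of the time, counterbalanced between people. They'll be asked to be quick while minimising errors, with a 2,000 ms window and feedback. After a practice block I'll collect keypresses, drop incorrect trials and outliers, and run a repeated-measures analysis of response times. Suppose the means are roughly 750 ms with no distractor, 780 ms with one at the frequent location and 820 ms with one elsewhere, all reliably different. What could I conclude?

Your distractor costs about 70 ms at rare locations and 30 ms at the frequent one, so any alternative has to explain a 40 ms gap.

Hastier responding could contribute, but trials are shuffled, so students cannot lower their caution in advance for one condition. They would have to do it in response to the distractor's location. That is unlikely to explain the gap, and similar or lower error rates at the frequent location would rule it out.

Immediate location repeats occur on roughly 33% of frequent trials and 3% of rare ones. They would need to save about 130 ms each to explain everything, whereas a few tens of milliseconds is more plausible. Likewise, targets at the frequent spot can occur in the rare condition and be slowed, but they make up at most about a seventh of those trials if targets are evenly placed. They would need a penalty approaching 300 ms. You can check both by excluding those trials.

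You could conclude that the distractor slows search and interferes substantially less where it usually appears, consistent with learned suppression of that location. These means alone would not show whether the learning is unconscious, or whether students avoid capture or recover from it faster.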